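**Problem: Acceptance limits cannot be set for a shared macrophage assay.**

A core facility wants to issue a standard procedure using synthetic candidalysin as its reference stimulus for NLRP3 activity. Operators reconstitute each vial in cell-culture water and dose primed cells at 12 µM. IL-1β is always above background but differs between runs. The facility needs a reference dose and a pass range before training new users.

The usual first remedy is to vortex longer, warm the stock and average more runs. However, candidalysin in water can persist as microparticles despite mixing, heating or later addition of 10% DMSO. Its activity is then understated, and ingested particles can switch on NLRP3. A tight pass range could simply standardise that artefact.

**Corrective action**

1. Start again from powder, dissolving it directly in neat DMSO to 1 mM. Use 302 µL per mg of net peptide. This step matters most.
2. Prepare DMSO dilutions at 100 times each final dose. Dilute them 1:50 in serum-free medium and add 50 µL to wells holding 50 µL. Give controls the same 1% DMSO and confirm tolerance.
3. Expose primed cells to 0.1–10 µM for three hours, recording IL-1β and LDH. Select a point on the ascending limb, probably at or below 1 µM. Higher doses can yield less IL-1β, probably through cytotoxicity.
4. View working dilutions at 200× alongside vehicle and a soluble peptide. Reject any containing microparticles, remembering that nanoparticles will go unseen.
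5. Spin 100 µL of each stock, old and new, at 100 × g for five minutes. Take off the top 80 µL and restore the rest to 100 µL with the same solvent. Assay equal volumes of both fractions and unspun stock. Activity shifting to the bottom is particle-associated.
6. Give cells 2 µM MCC950 for one hour before each preparation, with nigericin as the positive control. Phagocytosis and cathepsin B inhibitors are no substitute, since they can reduce both responses.
7. Immunoblot for mature 17-kDa IL-1β.

Set limits only afterwards. If MCC950 blocks just the particulate material, adopt nigericin as the NLRP3 reference instead. Experience elsewhere is inconsistent, and the supporting work covers one supplier and cell line, so verify the behaviour locally before issuing the procedure.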